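A chromatographer naturally assumes that whatever is injected reaches the detector during that run. Yet some acidic peptide can linger in the instrument until the next injection. Protamine reduces this, possibly by ion pairing, so pure standards can lose more than samples containing it.

A radiochemist similarly expects to withdraw what was made. With only micrograms of labelled peptide, however, most can remain on the glass vial, although the liquid tests as excellent product. In each case the equipment keeps a share, which the emerging liquid doesn't reveal.

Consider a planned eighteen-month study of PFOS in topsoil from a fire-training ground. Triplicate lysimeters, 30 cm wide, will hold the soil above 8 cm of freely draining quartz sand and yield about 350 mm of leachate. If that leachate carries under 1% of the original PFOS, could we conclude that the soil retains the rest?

Here too, a trace compound must cross equipment before being counted, and any surface along the way can subtract from it. The sand corresponds to the vial, and the leachate to the withdrawn dose. We would therefore credit the soil with storage that belongs to the bed. Unlike the vial, quartz itself holds little. PFOS gathers at air-water interfaces between the grains, so treating the solid is no remedy.

The strength of this retention has to be learned: allow about 65 mm of drainage per centimetre of sand, with severalfold uncertainty. Eight centimetres require some 520 mm, so the conclusion would be unsupported. Extract the bed, pore water included, and balance its PFOS against soil and leachate. Better still, omit it, or size it for a delay below 35 mm, a tenth of the drainage, and test the assembly unsaturated against a conservative tracer.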